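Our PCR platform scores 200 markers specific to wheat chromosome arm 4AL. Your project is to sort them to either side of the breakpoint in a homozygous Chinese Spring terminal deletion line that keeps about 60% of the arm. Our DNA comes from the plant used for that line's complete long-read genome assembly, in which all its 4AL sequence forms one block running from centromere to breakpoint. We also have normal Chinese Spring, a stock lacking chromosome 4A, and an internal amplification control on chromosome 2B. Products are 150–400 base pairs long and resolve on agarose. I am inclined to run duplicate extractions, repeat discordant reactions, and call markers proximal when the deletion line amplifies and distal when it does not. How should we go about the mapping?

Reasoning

Calling markers by presence or absence works if the line retains everything on the centromere side of one breakpoint and nothing beyond it. Wheat deletion stocks can carry additional internal losses or translocated pieces, which would break that logic. Here, though, the complete assembly shows all the retained 4AL sequence in one block from centromere to breakpoint. Our DNA comes from that same plant, so differences between seed lots do not arise, and homozygosity leaves no intact homologue to supply distal sequence.

A false proximal call could come from amplification of a related copy elsewhere in the hexaploid genome, especially as agarose would not separate products of nearly equal length. But such a copy would also amplify in the stock lacking 4A. A band present in normal Chinese Spring and absent from that stock depends on 4A, so our existing controls cover this. The shared Chinese Spring background also makes primer-site polymorphism an unlikely explanation for a missing band.

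A false distal call could come from a failed reaction. The 2B control lies outside the deletion and reveals poor template or inhibition, while normal Chinese Spring shows that each marker's primers work. Products of 150–400 base pairs make little demand on DNA integrity. Even if sporadic dropout escaped those controls in 2% of reactions, two independent failures would occur at a rate of 0.04%, or fewer than 0.1 markers among all 200. Single failures would appear as discordant pairs and be repeated.

Finally, keeping 60% of the arm need not mean keeping 120 markers, because markers are rarely spread evenly. A different split would not itself suggest an error, and no individual call depends on that proportion.

We can go ahead as proposed, and I am confident in the approach. We should run duplicate extractions alongside the controls, repeat discordant reactions, and score markers as proximal when the deletion line amplifies and distal when it does not.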